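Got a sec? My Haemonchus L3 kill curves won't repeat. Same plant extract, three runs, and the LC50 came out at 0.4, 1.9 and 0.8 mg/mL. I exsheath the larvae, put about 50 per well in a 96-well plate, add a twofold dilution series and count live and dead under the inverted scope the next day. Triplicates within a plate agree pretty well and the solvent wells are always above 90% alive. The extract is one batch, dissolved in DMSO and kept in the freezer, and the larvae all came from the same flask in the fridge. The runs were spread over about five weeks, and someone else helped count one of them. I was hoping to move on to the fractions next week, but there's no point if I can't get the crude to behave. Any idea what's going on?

My best bet is the extract stock. Good triplicates with shifting LC50s point to something that changes between runs, and the up-and-down pattern fits uneven dosing better than steady decay. In order, I'd check these:

1. The extract may be coming out of solution, since DMSO takes up water with repeated thawing. Warm, vortex and sonicate a fresh stock, then freeze single-use aliquots. Dilute in DMSO, keep the final concentration constant at 1% or less, and inspect the top wells for precipitate.

2. Scoring may differ, especially if your helper counted the 1.9 run. Live L3 often lie still, so agree on a rule, such as no movement within ten seconds of a prod, and count blind.

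3. The larvae may vary with exsheathment or storage, even when controls survive. Fix the bleach concentration, time and washes, confirm over 90% exsheathment, and use active larvae recovered through a sieve.

To separate these, run old and fresh stock on one plate with a levamisole series, and both count it at exactly 24 hours. A gap between stocks implicates the extract, and a gap between counters implicates scoring. Repeat on two more days. If levamisole shifts too, suspect the larvae and get a fresh batch.

Agreement within about twofold is good enough to move on. Include crude on every fraction plate and express potency relative to it, which keeps the ranking useful even if some drift remains.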